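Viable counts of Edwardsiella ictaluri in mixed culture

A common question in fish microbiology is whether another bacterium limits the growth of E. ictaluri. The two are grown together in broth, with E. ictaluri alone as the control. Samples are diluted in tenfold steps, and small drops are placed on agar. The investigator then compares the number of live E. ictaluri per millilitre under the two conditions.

It is natural to choose brain-heart infusion (BHI) agar, because the organism thrives in BHI broth. On the solid medium, however, it can yield patches rather than countable colonies. Peroxide formed during autoclaving or light exposure is the likely reason: dense populations remove it, whereas solitary cells cannot. A catalase-positive partner may protect nearby cells, raising co-culture counts relative to controls and concealing inhibition.

Catalase in the agar restores isolated colonies and belongs in every counting plate.

1. Autoclave BHI agar and let it cool to 45–50 °C, since hotter agar inactivates the enzyme.
2. Add freshly dissolved, filter-sterilized bovine liver catalase to 100 U/mL. The milligrams per litre equal 100,000 divided by the powder's activity in U/mg.
3. Mix gently, pour without delay, and refrigerate the plates in darkness.
4. Spot a pure-culture series with and without catalase. Counts should drop about tenfold per step. Patches followed by blank spots suggest that single cells are failing. If this occurs with catalase, confirm that the enzyme bubbles in hydrogen peroxide and remake the plates.
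5. Plate each species alone. Yellowish colonies can distinguish E. ictaluri from Escherichia coli and Vibrio parahaemolyticus. If the partner looks similar or overgrows it, combine a selective agent with catalase and measure recovery against nonselective catalase agar. Two media lacking catalase may agree simply because both fail.
6. Spot at least three cultures per condition, including controls, on one batch of plates.
7. Incubate at 30 °C. Inspect after overnight growth and at 48 hours, and adopt a reading time at which counts are stable.
8. Count only separate colonies. Calculate CFU/mL as mean colonies per spot × dilution factor ÷ spot volume in mL.

This practice derives from observation of one strain, and neither the mechanism nor alternative doses have been tested. Catalase may be omitted if step 4 gives equal, well-separated counts. No need for it in broth has been shown.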